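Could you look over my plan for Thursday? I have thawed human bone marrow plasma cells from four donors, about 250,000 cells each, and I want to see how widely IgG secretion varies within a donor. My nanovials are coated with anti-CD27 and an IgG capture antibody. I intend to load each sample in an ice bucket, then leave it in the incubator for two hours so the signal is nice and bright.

Make two changes: add soluble anti-IgG before loading, and capture for only 30 minutes. Even chilled cells leak IgG that sticks to other cells' nanovials, and two warm hours may make moderate and strong secretors equally bright.

1. Remove dead cells on a density gradient, wash, and chill.
2. Give each 50 µL sample 1.4 µg of unconjugated anti-IgG in 5 µL, making about 25 µg/mL.
3. Mix it, unwashed, into 350,000 concentrated nanovials for 30 seconds on ice. Add 1 mL of cold biotin-free medium and rest it on ice for an hour.
4. Rinse twice with 1 mL of cold buffer on a 20 µm strainer, since leftover blocker would suppress your signal. Recover the nanovials and spin them cold.
5. Rotate in warm, blocker-free medium for 30 minutes at 37 °C, then stain on ice, including surface IgM and IgA.

The benefit for thawed cells is uncertain, so split one sample and omit the blocker from half. The blocked half should have dimmer IgM and IgA cells and keep its bright IgG population.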